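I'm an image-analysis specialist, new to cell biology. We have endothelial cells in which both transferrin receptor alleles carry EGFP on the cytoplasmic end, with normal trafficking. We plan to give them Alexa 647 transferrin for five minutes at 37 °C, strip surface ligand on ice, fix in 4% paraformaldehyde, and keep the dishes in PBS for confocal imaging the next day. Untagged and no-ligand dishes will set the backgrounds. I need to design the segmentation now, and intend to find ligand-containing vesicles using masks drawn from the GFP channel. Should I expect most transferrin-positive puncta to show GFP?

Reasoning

Transferrin enters the cell bound to its receptor and stays bound in acidic endosomes, even after releasing its iron. After five minutes it should be mostly in early endosomes, with some entering recycling compartments. Since both alleles are tagged, essentially every receptor carrying it should also carry EGFP.

What could hide that GFP? Acid quenches it, but your tag faces the cytoplasm, away from the acidic interior, and the fixed cells will sit in neutral PBS. The cold strip is aimed at surface ligand and should leave the internal tag intact. Paraformaldehyde can dim EGFP somewhat, but it normally remains readily visible the next day. Endothelial cells can also take up protein without a receptor, though during a short pulse at usual labelling concentrations that should contribute little beside receptor uptake.

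That leaves detection. At endogenous expression, the smallest vesicles may hold few receptors, and Alexa 647 is bright against a low background, so some faint ligand spots may fall below your GFP threshold. Endosomes concentrate receptors, however, so I would expect these to be a minority, and your untagged dishes will show where that threshold belongs. The reverse overlap will probably be lower, because receptor also sits at the surface and in compartments the pulse has not reached. GFP objects without ligand are therefore normal.

So yes, I would expect with good confidence that most transferrin-positive puncta will show GFP. Go ahead with masks drawn from the GFP channel, measure Alexa 647 within each, and call them positive against the no-ligand dishes.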